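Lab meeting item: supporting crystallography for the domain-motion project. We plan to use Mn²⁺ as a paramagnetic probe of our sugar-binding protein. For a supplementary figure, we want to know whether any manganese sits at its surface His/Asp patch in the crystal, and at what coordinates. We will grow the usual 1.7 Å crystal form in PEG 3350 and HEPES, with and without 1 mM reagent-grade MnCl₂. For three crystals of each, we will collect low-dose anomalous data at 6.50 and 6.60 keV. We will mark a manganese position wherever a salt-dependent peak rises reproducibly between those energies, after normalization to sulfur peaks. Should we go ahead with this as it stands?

Your two energies bracket the manganese K edge at about 6.54 keV, so manganese f″ should rise from roughly half an electron to about four, while sulfur stays near 0.8. Sulfur is therefore a sound internal reference, and even a site at one-third occupancy should gain more signal than an ordered sulfur gives in total.

The salt brings more than manganese. Chloride can bind and scatter anomalously, and trace zinc, nickel, copper or iron in reagent-grade material could occupy a His/Asp patch, producing a salt-dependent peak. None of these has an edge between your energies, however, so none would show the required rise. A contaminant could compete manganese off the patch, but that would change what the crystal contains without making you misidentify it.

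HEPES binds manganese only weakly, so it should leave most of the metal available. Peroxides in PEG could oxidize some Mn²⁺, and the beam could reduce it again, but oxidation state moves the edge by only around ten electronvolts, comfortably inside your bracket. Your question concerns the element and its position, so that ambiguity does not affect the assignment.

The X-rays themselves are absorbed appreciably at these wavelengths, near 1.9 Å, and can damage aspartate ligands. Low doses limit that damage, sulfur normalization corrects overall differences in anomalous signal, and residual errors are very unlikely to mimic a severalfold rise at one position in three crystals. Detector geometry may cost you some resolution, but locating a metal does not require anomalous data to 1.7 Å. Finally, lattice contacts could create or block a surface site, which would matter for a claim about binding in solution, whereas your figure asks only what sits there in the crystal.

I see little risk of a false manganese assignment or misleading coordinates from this design. Go ahead as it stands.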